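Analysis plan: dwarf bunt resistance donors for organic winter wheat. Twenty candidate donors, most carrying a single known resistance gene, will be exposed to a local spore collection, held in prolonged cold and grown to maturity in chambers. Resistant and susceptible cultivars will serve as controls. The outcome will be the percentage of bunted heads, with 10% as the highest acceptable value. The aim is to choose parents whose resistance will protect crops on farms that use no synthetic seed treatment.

No donor should be excluded until its chamber verdict has been compared with a field verdict. In common bunt, some genes that pass outdoors fail after extended cold and greenhouse growth. We suspect that such conditions ease infection and undermine certain genes, and dwarf bunt in chambers might or might not follow suit.

All candidates and controls will therefore also be autumn-sown in two randomized blocks at a local site suited to dwarf bunt. Both tests will share one spore batch and similar plant numbers. Any bunted spikelet will make a head diseased, and a test will count only if the susceptible control is well infected.

The primary analysis will list each donor's pass or fail in each setting. Correlation and control performance will be secondary, since both can look satisfactory while individual verdicts conflict.

Where verdicts agree, chamber screening will continue. Donors failing in the field will be set aside. Those failing only in chambers will, as a working choice, be retained, given a second field season and crossed with sources of other effective genes.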